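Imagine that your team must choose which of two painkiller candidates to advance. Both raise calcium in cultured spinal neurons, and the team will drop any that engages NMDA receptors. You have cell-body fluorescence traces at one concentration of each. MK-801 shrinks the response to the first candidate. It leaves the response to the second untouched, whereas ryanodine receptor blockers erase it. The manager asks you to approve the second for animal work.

You cannot approve it yet, because the choice rests on an absence that these traces cannot establish. Think about where you looked. The soma is packed with calcium stores, but NMDA receptors are concentrated on dendrites. Your second candidate could be driving a large influx and still give exactly those traces. The two candidates might even share a mechanism and differ only in potency.

So run both across a range of concentrations, with MK-801, store blockade, both and neither. Bring the neurites into focus, and follow them separately from the somata and from the whole cellular field. We only infer that the missing entry happens in neurites, so test entry directly as well. Supply ⁴⁵Ca with each candidate for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse and count.

Now compare candidate minus vehicle against candidate with MK-801 minus MK-801 alone. If the second difference is clearly smaller, that candidate engages NMDA receptors, although perhaps indirectly, and it fails your team's criterion.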